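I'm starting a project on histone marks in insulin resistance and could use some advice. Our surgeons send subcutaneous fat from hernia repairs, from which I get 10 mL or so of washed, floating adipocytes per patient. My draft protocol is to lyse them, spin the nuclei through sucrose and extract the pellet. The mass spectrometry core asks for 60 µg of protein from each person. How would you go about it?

I would drop the lysis and sucrose steps and put the cells straight into acid. Going through nuclei could leave you short of 60 µg, whereas whole adipocytes should give two to three times as much, on the order of 100 µg. You will still get mostly histone, as there is little cytoplasm and most nonbasic protein precipitates.

Remove the medium, add 10 mL of 0.33 M sulfuric acid and Dounce five times right away. Ten minutes at 250 × g will bring the oil to the top, where you can draw it off. Save everything underneath, including the pellet, or you may throw histones away. Remix it and turn it gently for two hours at 4°C. Follow with a cold, hour-long spin at 100,000 × g, then precipitate the clear extract in 25% trichloroacetic acid.

This approach has not been widely tested, and that acid volume is my starting guess. On your first sample, blot extract and starting cells for H3, loading the same number of cells' worth. The bands should be about equally strong.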